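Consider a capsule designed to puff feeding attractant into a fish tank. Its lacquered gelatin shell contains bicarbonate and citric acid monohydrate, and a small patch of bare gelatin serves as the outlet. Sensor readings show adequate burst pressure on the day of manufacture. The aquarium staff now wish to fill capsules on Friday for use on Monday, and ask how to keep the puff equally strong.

The staff should dry the surrounding air and leave the acid as supplied. Burst pressure is not a fixed property of a gelatin outlet. Once wet, the patch appears to lose strength steadily, and it opens when the climbing pressure matches whatever strength remains. Slow capsules therefore burst weakly. Because lacquer admits little water, the monohydrate's own water helps drive gas production, and drying it away can cost more than half the burst pressure.

Combine 1.2 parts bicarbonate with one part undried acid by mass. Mix, fill and seal at 15–19% relative humidity, then heat-seal the capsules into foil pouches in that same atmosphere. Keep them at room temperature without desiccant, since cold and desiccant both make shells brittle. For about three days, expect similar pressure with later firing.

If constant timing makes dried acid necessary, the outlet needs protection while pressure builds. Enteric coating provides this only in sufficiently acidic liquid, so it would not suit a neutral tank. The evidence is limited to small bench tests, so compare pressure traces from at least five fresh and five stored capsules.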